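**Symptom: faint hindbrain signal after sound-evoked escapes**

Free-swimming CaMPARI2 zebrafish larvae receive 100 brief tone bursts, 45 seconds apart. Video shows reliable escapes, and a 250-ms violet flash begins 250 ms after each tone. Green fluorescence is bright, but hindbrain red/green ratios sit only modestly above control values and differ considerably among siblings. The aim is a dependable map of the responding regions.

Move the flash onset to 750 ms before raising the power, and leave its length unchanged. It seems sensible to catch calcium as soon as the escape ends, but CaMPARI2 tends to convert best with pulses starting about 500-750 ms after the sound. At 250 ms, the indicator is probably still entering its convertible state, so labeling is weaker and less even across fish.

Not every lab sees this lag. Check onsets of 250, 500, 750 and 1,000 ms in roughly ten fish apiece, judging strength and consistency in regions chosen beforehand.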